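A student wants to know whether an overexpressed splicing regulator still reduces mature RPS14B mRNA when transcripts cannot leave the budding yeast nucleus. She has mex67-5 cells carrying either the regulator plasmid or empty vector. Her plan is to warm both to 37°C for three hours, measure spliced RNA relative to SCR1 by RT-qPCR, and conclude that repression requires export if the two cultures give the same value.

Question 1. Why might equal values mislead her?

Retained transcripts are exposed to the nuclear exosome. If it removes most mature RPS14B RNA from the control, even a powerful regulator has little left to lower.

Question 2. How should she redesign the experiment?

She should use mex67-5 rrp6Δ to stabilise retained RNA, with wild type and each single mutant as controls. She should also time the harvest using empty-vector cells at 15, 30, 60 and 120 minutes. The fraction of old cytoplasmic mRNA surviving is roughly 2^(−t/h), for time t and half-life h. She wants the earliest point when that fraction is small and spliced signal is plentiful. Three hours of heat can deplete a transcript even without Rrp6.

Question 3. When can she trust the answer?

She calculates 1 − S(regulator)/S(vector) from normalised spliced levels under identical conditions and compares it with repression before warming. Because labs report mixed outcomes, she must confirm nuclear retention and show that the deletion raises her blocked control. If that control stays barely detectable, finding no repression tells her nothing.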